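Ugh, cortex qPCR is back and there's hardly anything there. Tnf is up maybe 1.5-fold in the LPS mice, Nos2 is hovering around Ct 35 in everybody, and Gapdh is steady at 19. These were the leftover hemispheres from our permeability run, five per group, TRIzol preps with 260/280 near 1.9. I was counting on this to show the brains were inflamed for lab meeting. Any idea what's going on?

Most likely you missed the peak. If the permeability run ended around 24 hours after LPS, much of the early cytokine response had passed, since cortical Tnf is highest in the first few hours. Nos2 is barely expressed in healthy cortex and its induction can be brief, so Ct 35 is effectively your detection floor. Gapdh at 19 argues against a general RNA or reverse transcription failure.

Before lab meeting, I'd run the same cDNA for Lcn2, Gfap, Serpina3n and C3, which usually remain elevated at a day. Lcn2 and Gfap are the pair to choose if time is short. Add a second reference such as Hprt or Ppia.

- If those are clearly up, timing is the likely explanation, and you have evidence of an inflammatory response in the brain.
- If they are flat too, question the LPS response. Check the records for weight loss, typically around 10 percent by a day at barrier-opening doses, and whether these particular mice leaked. Plot individuals, since one or two missed i.p. injections can flatten a group of five.
- If the mice were sick but everything is flat, test the assays on cDNA from LPS-stimulated macrophages or early post-LPS spleen. Include no-RT controls and a fivefold dilution of your cortex cDNA, which should shift Gapdh by about 2.3 cycles. A smaller shift suggests inhibition from TRIzol carryover, which 260/280 can miss. Check RNA integrity too if the hemispheres sat around before freezing.

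If you need the cytokines themselves, collect a small cohort at three to four hours and measure Tnf, Il1b, Il6 and Ccl2. Any fixed tissue you have could also be stained for Iba1 and GFAP.

For the slide, show Tnf as individual points with the harvest time stated, and report Nos2 as below reliable quantification rather than calculating a fold change.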